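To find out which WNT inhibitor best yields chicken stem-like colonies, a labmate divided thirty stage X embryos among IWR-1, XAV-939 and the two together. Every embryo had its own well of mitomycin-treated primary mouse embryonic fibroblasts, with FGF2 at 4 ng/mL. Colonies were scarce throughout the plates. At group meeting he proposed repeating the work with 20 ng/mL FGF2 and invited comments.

Colony yield from chicken embryos in this medium depends far more on feeder type than on inhibitor choice. Expect around a tenth of embryos to succeed on primary fibroblasts, and roughly three quarters or more on the STO mouse line. His feeders probably masked any benefit from the inhibitors. He should repeat on inactivated STO, favoring IWR-1 plus XAV-939, and stay at 4 ng/mL FGF2, because 20 would hinder passaging. Fibroblast preparations vary, so a few parallel wells on his old feeders would check this explanation. He should anticipate only short-term cultures.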